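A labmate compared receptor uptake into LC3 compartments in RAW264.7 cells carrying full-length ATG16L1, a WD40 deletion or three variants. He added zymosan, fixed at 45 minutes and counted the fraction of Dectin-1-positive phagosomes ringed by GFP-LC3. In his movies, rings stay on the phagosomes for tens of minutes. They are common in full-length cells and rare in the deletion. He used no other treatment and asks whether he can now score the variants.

Yes, he can score them from these images. Ligand-only imaging becomes misleading when cargo meets LC3 so briefly that a snapshot misses it and every genotype sits near background. That is the likely problem with IL-10RB, for which bafilomycin A1 pretreatment is needed to expose the overlap.

Here the rings last for tens of minutes, and the controls already differ clearly, so there is no hidden encounter to trap. Moreover, zymosan triggers LC3-associated phagocytosis, which is known to depend on the V-ATPase. Adding bafilomycin would suppress the very rings he is counting.

He should keep the present conditions and calculate, for each cell, ringed phagosomes divided by all phagosomes. He should give the phagosome count separately, so that poor uptake is not confused with poor LC3 recruitment, and confirm that GFP-LC3 expression is comparable between lines. Each variant can then be expressed as (variant − deletion)/(full-length − deletion), where one means normal recruitment and zero means deletion-like behaviour. Independent repeats will show whether any intermediate values are reliable.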